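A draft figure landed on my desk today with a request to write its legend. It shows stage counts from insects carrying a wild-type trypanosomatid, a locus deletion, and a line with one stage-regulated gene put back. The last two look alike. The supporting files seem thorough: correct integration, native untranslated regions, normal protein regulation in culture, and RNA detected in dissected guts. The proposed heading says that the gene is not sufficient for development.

What would I see if the construct made no protein inside the insect? I could see exactly these files. RNA is a poor guarantee in organisms that regulate mainly after transcription, and the protein data describe another environment. For now, my legend can only say that the construct did not rescue and sufficiency is unresolved.

To say more, I need an immunofluorescence panel of gut-derived cells. I will repeat all three infections and add a line with the entire locus restored intact. Dissections should cover normal expression, ideally including a point before the stage counts separate. Cultured add-back cells will get the same staining and exposure, and deletion cells from guts will set my threshold. I will identify stages by shape before scoring how many cells stain, how strongly and where.

The heading survives if the whole locus rescues and both add-backs stain alike. Blank cells at a stage that stains in controls would point toward the construct. If the cells stop short of that stage, I cannot tell whether missing protein stopped them or stopping prevented its expression.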